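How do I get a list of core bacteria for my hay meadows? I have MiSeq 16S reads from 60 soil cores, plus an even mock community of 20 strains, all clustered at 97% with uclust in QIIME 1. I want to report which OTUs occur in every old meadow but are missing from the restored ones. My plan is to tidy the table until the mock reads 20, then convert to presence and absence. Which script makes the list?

That list would call bacteria missing from restored meadows, or omit them entirely, when your tidying had deleted them. Each mock strain makes up about 5% of its sample and survives a harsh cutoff. Many real soil taxa are far too rare to do so.

Fix the table first. Remove PhiX and other non-16S reads before clustering and chimera checking. Drop OTUs with one or two reads overall, then provisionally those below 0.005% of all reads. With meadow labels hidden, count the OTUs left in every sample at cutoffs on either side. Go lower if credible OTUs abundant in a few cores vanish, but don't go higher just to reach 20.

If the mock is still several times too rich, compare its extra sequences with the references for chimeric joins and with your soils for contamination. Then rerun with UPARSE, mothur or a denoiser. Uclust can leave hundreds of spurious OTUs, and these usually leave far fewer.

Finally, rarefy and report which entries on your list hold across cutoffs, describing absences as "not detected".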